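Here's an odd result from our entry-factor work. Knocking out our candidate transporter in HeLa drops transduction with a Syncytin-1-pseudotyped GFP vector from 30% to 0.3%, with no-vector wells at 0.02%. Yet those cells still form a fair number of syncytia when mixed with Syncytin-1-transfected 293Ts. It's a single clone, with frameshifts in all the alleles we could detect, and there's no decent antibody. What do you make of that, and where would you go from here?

My first bet is that many of those syncytia are 293Ts fusing with each other. They express ASCT2, the established Syncytin-1 receptor, so they fuse readily once transfected, and on top of a HeLa monolayer that can look like mixed fusion. The hundredfold drop in transduction is still good evidence that your candidate matters, pending a rescue.

Start by plating the transfected 293Ts alone, and by repeating the coculture with the two populations labelled in different colours. Better still, use split GFP or split luciferase so that only donor-to-HeLa fusion scores, ideally with ASCT2-knockout donors. Include parental HeLa and donors without envelope.

If the knockout cells really do fuse, I'd consider these explanations, in order:

- Fusion may need very little receptor. Overexpressed envelope and hours of cell contact can saturate the assay, so a weak alternative route could give plenty of syncytia while admitting almost no vector. Judge entry by transduction, since fusion doesn't predict it. Your 0.3% is fifteen times background, which fits, though it could also be GFP carryover. Titrate the envelope plasmid down, read early, around 4 to 8 hours, and check transduction with a reverse transcriptase inhibitor and an envelope-free vector.
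- The clone may retain some functional protein through exon skipping, a downstream start or a missed allele, or contain a few wild-type cells. Sequence the cDNA and use targeted mass spectrometry or a transport assay in place of an antibody. Sorting the rare green cells and retransducing with another colour will show whether they're a permissive subpopulation.
- The block may affect particles only, either after entry or through a clonal quirk. The same vector with VSV-G should transduce parental and knockout cells equally if it's specific to Syncytin-1.

Whatever the fusion assay shows, add back a guide-resistant cDNA and confirm with a second clone or a pooled knockout. If your candidate isn't ASCT2, check that ASCT2 is still at the surface, since the effect could be indirect. If it is ASCT2, a drop this large makes sense even with ASCT1 intact, because human ASCT1 alone barely admits Syncytin-1 pseudotypes. Whether it could account for the syncytia is less certain, so if real fusion persists, knock out ASCT1 as well, add each transporter back separately, and measure both fusion and entry.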